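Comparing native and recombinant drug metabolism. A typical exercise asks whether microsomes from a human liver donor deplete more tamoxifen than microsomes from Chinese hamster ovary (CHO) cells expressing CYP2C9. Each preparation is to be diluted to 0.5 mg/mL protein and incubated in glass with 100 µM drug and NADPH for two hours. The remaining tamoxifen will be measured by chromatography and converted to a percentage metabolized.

The conversion depends chiefly on the choice of reference. Without NADPH, approximately half the drug is lost from liver microsomes or plain buffer, but considerably less from CHO microsomes. Adsorption and precipitation are possible explanations, neither of them confirmed. A CHO control can thus account for all the turnover attributed to liver, whereas a liver or buffer control obscures CHO metabolism.

The following procedure is used in practice, without having been evaluated directly against a shared reference.

1. Incubate each preparation in replicate with and without NADPH, and include a blank lacking microsomes.
2. For each preparation, compute 100 × (parent without NADPH − parent with NADPH) / parent added. A difference within replicate scatter is unresolved.
3. Where background loss or scatter rivals depletion, assay metabolites with authentic standards and subtract those in the matching control. Totals are lower bounds, and product recovery must be checked before preparations are compared.
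4. Tabulate measured and nominal drug concentrations, because controls do not prevent the loss.

If only an unverified control from the other preparation is available, and metabolites were not measured, report parent recovery and withhold any turnover figure.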